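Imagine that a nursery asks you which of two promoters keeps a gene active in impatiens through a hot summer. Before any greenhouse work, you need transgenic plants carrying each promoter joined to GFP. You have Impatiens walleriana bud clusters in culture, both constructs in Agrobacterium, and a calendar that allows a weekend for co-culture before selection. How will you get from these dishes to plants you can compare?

Your summer comparison depends on changing that weekend. Leave these clusters with Agrobacterium for one or two days and you see no GFP expression. Leave them for six or seven and roughly 30% express it. With the calendar as written, you might blame two perfectly good promoters and never reach the greenhouse.

You can run the longer co-culture on barely damp filter paper, in darkness at 24°C, watching for drying and overgrowth. Later, confirm your plants by Southern blot, since a glow does not prove integration. So give both constructs six days, and only then begin selection.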